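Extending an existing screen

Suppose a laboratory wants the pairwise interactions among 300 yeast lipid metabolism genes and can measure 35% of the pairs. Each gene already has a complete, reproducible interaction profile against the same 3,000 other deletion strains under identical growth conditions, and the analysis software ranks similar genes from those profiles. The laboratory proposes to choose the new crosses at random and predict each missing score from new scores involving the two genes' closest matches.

Before changing a sparse design, ask where its similarity estimates come from. When they come from the new screen itself, scattering a fraction f of pairs among N genes leaves about Nf² shared partners per comparison. With half or more of the pairs missing, that may be too few to select good neighbors, and crossing a random panel against every gene can do better.

In this laboratory, every comparison already rests on 3,000 shared partners, whichever new crosses are made. Low coverage cannot degrade the neighbor rankings, so that reason for building a panel is absent.

Proceed with the random selection. Draw about 15,700 of the 44,850 pairs and set several hundred aside for validation. For each pair, gather each gene's scores with the other's five closest measured matches, add 25 scores between their matches, and fit a linear regression on these features.

No layout has proved best in every laboratory. Check this one by correlating predictions with the validation scores, which should contribute to neither the features nor the fit.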